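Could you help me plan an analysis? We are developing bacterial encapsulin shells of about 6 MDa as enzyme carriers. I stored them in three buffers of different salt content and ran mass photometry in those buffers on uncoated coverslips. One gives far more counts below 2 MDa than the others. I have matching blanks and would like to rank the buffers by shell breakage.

First check whether your buffers change adhesion. With rAAV8, repeated binding and unbinding accompanies spurious low-mass counts, so stickier particles look cleaner. Particle-free blanks cannot correct this. Whether encapsulins behave similarly needs testing.

Plot each histogram with negative masses included, and compute unbinding/(binding + unbinding) in matching windows around +6 and −6 MDa. Suspect background if the low-mass spreads of both signs track that fraction. Don't simply subtract the negative side. Rank breakage only after sedimentation velocity confirms species slower than intact shells, and otherwise leave the counts unassigned.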